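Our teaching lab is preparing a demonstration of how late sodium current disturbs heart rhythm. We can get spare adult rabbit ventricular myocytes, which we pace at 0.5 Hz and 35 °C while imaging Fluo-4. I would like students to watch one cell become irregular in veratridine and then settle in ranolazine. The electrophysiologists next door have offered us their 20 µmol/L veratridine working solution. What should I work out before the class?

Work out the dose on your own cells, starting about a thousandfold below that solution. Your neighbors' clamp controls voltage and internal sodium. An intact, paced cell gains sodium with every beat and consequently loads with calcium, so their concentration could cause a contracture that ranolazine cannot reverse.

In mouse cells at 1 Hz, roughly 20 nmol/L can elicit extra transients within minutes. Support for that value is slim, and your species, rate and temperature require a fresh titration.

At rehearsal, select regularly responding cells and try 20 nmol/L for several minutes. Capture the closing 50 seconds without gaps, at 20 frames per second or more, and count peaks falling outside the logged stimulus times. Increase the dose in small increments if none appear. If a cell progressively shortens, try less on a fresh dish. Keep a dose that gives persistent events and survival for the full demonstration.

In class, show baseline, veratridine, veratridine with 10 µmol/L ranolazine, and veratridine again, each for over two minutes. Students should look for counts to fall, perhaps only partly, and then rebound.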